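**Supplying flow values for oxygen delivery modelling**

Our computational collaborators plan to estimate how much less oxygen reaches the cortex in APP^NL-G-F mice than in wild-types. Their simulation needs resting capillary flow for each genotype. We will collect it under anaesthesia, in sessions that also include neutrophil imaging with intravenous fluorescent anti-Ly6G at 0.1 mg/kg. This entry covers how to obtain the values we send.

1. **Record flow before labelling by default.** This dose elevates cerebral flow in anaesthetised APP^NL-G-F mice, without a detected rise in wild-types. Uniform labelling can therefore conceal some of the flow deficit, and the simulated oxygen shortfall would inherit that error.
2. **Check locally, since labs' results vary.** Give model mice antibody or equal-volume vehicle, and compare changes from baseline across a normal session. Extra flow gain with antibody shows that labelling affects the values.
3. **Send the pre-antibody recordings to the modellers.** They represent the untreated animals being simulated.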